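A mouse geneticist would naturally assume that a Cre reporter records every cell the driver has ever targeted. But the thalamic driver Slc6a4-Cre also weakly labels deep cortical neurons at birth, and that signal later disappears, for reasons unknown. Ablation in newborns depletes these neurons as well, probably by killing them directly.

More generally, a tool judged specific from an incomplete survey can act on populations the survey missed. The whole outcome is then put down to its advertised target.

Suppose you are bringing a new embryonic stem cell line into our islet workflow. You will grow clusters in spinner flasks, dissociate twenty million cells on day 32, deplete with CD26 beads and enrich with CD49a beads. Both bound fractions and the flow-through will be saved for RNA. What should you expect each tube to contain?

The tempting answer is α cells, β cells and everything else, but that assumes each marker has only one owner. CD49a capture is the counterpart of the driver, and other retained cells are the overlooked cortical neurons. A stain that cannot name them leaves a gap like the one in the late reporter map. You would overrate the tube's purity and misassign its transcripts.

Expect α enrichment in the CD26+ tube and β enrichment in the CD49a+ tube. However, δ cells can join the latter instead of flowing through, at something like one cell in six. That estimate rests on one line, other labs' results are mixed, and the reason is unconfirmed. Check every new line as follows.

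1. Stain sparsely plated CD49a+ cells for insulin and somatostatin, with DAPI. SLC18A1 will not identify δ cells.
2. Count about 500 cells, reporting insulin-only and somatostatin-only percentages separately from double-positives.
3. Measure INS, GCG and SST in all three tubes. SST peaking with INS supports co-purification.
4. If carryover is substantial, label the RNA "β-enriched with δ cells".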